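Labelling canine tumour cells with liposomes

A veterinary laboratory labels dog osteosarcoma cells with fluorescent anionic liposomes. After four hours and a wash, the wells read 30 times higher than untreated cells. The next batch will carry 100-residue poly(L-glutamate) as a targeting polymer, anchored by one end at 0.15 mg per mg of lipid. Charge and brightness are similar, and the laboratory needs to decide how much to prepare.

Such readings arise from autofluorescence plus every particle bound to or inside the cells. Bare liposomes already bind, so a coating can remove signal even when charge is unchanged. Densely end-grafted poly(L-glutamate) can lower association about tenfold, probably by forming a hydrated brush. Adsorbed over poly(L-arginine), the same polymer can raise it about tenfold.

Predict the reading as A + r(S − A), where A is autofluorescence, S is the bare reading and r is relative association. With r = 0.1, these wells fall to about four times background. Prepare roughly ten times the usual lipid, plus enough for a pilot.

That estimate rests on one ovarian cancer line, and extra lipid may not restore the signal. Test 1, 3, 10 and 20 times the usual dose beside bare liposomes. Within the linear range, r is the coated-to-bare ratio of background-subtracted, brightness-corrected signal per dose. Interpolate a working dose, checking viability and wash background.

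Repeat this for every new coating, since some grafts help. Lipid-anchored hyaluronan can increase uptake in CD44-rich liver cancer cells.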